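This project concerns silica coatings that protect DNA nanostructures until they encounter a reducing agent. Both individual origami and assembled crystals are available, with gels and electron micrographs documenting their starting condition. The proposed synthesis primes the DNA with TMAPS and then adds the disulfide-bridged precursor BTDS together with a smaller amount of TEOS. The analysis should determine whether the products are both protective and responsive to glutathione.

The small amount of TEOS enters the reaction at the same time as BTDS. It can decide how the coating behaves even when outnumbered five to one, most likely by forming a noncleavable framework before the bulky precursor has contributed much. Feed ratios will therefore not be used to assign composition or degradability, and the main candidate will replace TEOS completely.

**Dosing will allow for slower growth.** Silane in moles equals origami concentration × volume × nucleobases per origami × molar excess. Individual origami at 50 nM will receive a sixfold excess of TMAPS, followed by undiluted BTDS at 125-fold excess and four days of rotation. The TEOS control needs only a 15-fold excess and six hours. Copying that schedule for BTDS would leave the DNA unprotected.

**Crystals will follow their own schedule.** A 40 µL portion at 30 nM monomers will be shaken for 30 minutes at 4°C with 0.75 µL of TMAPS diluted 1:9 in methanol. About 1.9 µL of undiluted BTDS will follow, with stepwise warming to room temperature across roughly eight hours and overnight shaking.

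**Protection and degradation will be scored separately.** Paired portions will be incubated for three hours with and without fresh 10 mM glutathione, washed, and exposed to magnesium-free Tris-acetate-EDTA for three hours or longer. Bare and TEOS-coated controls will accompany them. Integrity will be read by electron microscopy, or by gel for individual origami.

**A candidate must pass both tests.** Only bare and reduced BTDS samples should disintegrate. Loss of unreduced samples will prompt a higher dose and longer growth. Residual silica will not count as failure.

Reports differ among laboratories, and the evidence covers few conditions. Smaller TEOS fractions or longer reduction might work, so any blend will be tested directly before it is described as degradable.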